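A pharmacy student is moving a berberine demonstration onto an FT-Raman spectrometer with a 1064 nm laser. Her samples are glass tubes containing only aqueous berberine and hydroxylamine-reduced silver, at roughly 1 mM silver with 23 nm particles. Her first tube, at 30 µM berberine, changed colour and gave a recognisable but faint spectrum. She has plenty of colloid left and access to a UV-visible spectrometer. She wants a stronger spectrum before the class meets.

Question 1. Should she raise the concentration to compensate for the long laser wavelength?

Answer. No, she should lower it to 1 µM by adding one volume of 20 µM stock to nineteen volumes of fresh colloid, then measure at once. Berberine governs how the particles cluster. At 1064 nm, just as at 532 and 785 nm, expect a sharp maximum around 1 µM, severalfold less signal between 10 and 100 µM, and nothing at 0.1 µM.

Question 2. Could the colour change or a coverage calculation have identified the right dose?

Answer. Neither could. Overdosed silver also changes colour, and monolayer estimates span roughly 0.2 to 5 µM, which covers the entire peak.

Question 3. How can she verify her choice?

Answer. Because the optimum is only coarsely known, she should prepare 0.5, 1, 2 and 5 µM tubes and compare them at equal ages. The tube with the strongest extinction band near 700 nm is the likely best. She should confirm this from the 1242-1308 cm⁻¹ band area, allowing 5-10% for scatter.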